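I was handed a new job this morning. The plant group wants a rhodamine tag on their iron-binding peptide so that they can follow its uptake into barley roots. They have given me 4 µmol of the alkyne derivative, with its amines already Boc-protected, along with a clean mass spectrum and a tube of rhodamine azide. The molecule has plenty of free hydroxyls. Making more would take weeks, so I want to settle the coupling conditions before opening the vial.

I'll premix the copper with 2,2′-bipyridine before it ever meets this peptide. Something that holds iron may hold copper, and Boc does nothing to cover those hydroxyls or the amides. With so little catalyst relative to peptide, a ligand-free attempt could just hand me back my alkyne.

My 4 µmol goes into 0.5 mL of DMF with 8 µmol of azide, under argon. As a first guess, I'll use 0.8 µmol each of copper(I) iodide and bipyridine, plus 1.6 µmol of sodium ascorbate. After two hours at room temperature, I want LC-MS to show less alkyne and a rhodamine-absorbing peak at the combined mass. If it's slow, I'll go to 60°C. Once I see product, I can purify on C18, remove Boc in concentrated HCl and isopropanol (1:3, two hours, room temperature), and repurify.

I should remember that copper trapping is only the likely explanation, and that other labs' experience is mixed. I'll hold back a few microliters for a reaction without bipyridine to see whether it matters here.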